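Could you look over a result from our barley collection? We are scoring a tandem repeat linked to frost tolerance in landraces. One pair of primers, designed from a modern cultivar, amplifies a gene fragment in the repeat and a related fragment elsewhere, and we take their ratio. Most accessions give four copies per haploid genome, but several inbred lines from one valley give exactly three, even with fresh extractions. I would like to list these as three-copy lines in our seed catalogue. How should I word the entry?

A PCR ratio counts only the copies that its primers can amplify. A landrace with four copies, one mismatched under a primer, can give exactly three from every extraction. Related lines could share that variant just as easily as a deletion.

For now, write "3 detected with this assay, 4 not excluded". Then type those lines with about three ratio assays using non-overlapping primer sites and different references, preferably within functional genes. If they agree on three, drop the qualification. If only the original reads low, clone and sequence across its primer sites before revising the entry.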